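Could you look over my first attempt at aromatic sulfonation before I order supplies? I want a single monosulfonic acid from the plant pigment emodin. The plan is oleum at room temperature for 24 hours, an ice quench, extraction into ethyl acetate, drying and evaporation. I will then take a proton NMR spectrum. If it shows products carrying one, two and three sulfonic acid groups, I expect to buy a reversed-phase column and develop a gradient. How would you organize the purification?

What catches my eye is that your purchase would rest on a spectrum taken straight after workup. The crude from emodin and oleum is still changing then. Given about three hours in acetonitrile/hexane at room temperature, its doubly and triply sulfonated components lose their additional groups, and a single monosulfonic acid remains. You would be developing a gradient to remove material that can become your product. Hydrolysis by leftover acid and water is a possible explanation, though an unproven one.

Keep your reaction and workup, and treat that first spectrum as a starting point. Stir the residue in acetonitrile/hexane at room temperature, and take further proton spectra at one hour and three hours. Look for the aromatic region to simplify to one set of three protons.

Then purify on ordinary silica with 10:1 ethyl acetate/ethanol, expecting a yield of around three quarters. Compare the mass spectrum with the calculated [M−H]⁻ value of m/z 349.0024, and locate the group by carbon and two-dimensional NMR. Order the silica and solvents, and leave the new column off your order.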